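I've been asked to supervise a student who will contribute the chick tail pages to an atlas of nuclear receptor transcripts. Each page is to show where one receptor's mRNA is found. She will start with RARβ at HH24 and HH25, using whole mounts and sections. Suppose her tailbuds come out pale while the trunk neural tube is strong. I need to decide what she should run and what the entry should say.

My first thought is that pale RARβ is expected in the late chick tailbud. It causes trouble when people use it to judge retinoic acid activity, because signalling is active there despite the weak stain. For an activity map, I would give her Crabp2.

But these pages are about receptor transcripts. RARβ mRNA is itself the thing she has to locate, so its probe is exactly the right one. Crabp2 is a different gene and cannot tell her where that message lies.

I'll have her use the antisense RARβ probe with a sense control alongside, so that she can distinguish weak staining from background. She should leave some trunk attached to show that hybridisation worked, develop the specimens together, and photograph trunk and tail with the same settings.

If the tail signal is pale but above background, the entry will read "strong expression in trunk neural tube, weak expression in tailbud", with no statement about pathway activity. She can start with the RARβ probe as planned.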